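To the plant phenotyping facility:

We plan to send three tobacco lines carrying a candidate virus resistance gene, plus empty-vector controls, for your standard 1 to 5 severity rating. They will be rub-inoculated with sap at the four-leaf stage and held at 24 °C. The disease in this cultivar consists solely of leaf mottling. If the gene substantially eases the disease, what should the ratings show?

Thank you for the details. The common concern that a gene might just block bacterial delivery does not arise with sap inoculation.

A single rating does make us check what goes into it, since a steady component can cover up an improving one. With some transferred resistance genes, yellowing fades but curling remains, and the plant still rates as sick.

That requires at least two symptoms, and your disease has one. Our rating will simply measure mottling, with nothing else to hold it up. Expect lines with substantially milder disease to rate clearly below the controls. Send ten plants per line, and we will rate them blind on the standard scale as usual.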